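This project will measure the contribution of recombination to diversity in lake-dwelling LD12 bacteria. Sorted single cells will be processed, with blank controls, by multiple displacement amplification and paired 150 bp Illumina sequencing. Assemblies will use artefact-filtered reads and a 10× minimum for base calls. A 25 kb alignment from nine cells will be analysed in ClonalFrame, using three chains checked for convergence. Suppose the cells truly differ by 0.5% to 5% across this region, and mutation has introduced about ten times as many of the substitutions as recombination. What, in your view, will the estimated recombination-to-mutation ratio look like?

Multiple displacement amplification copies a single genome with the proofreading phi29 polymerase. Its main faults are uneven coverage and chimeras, while base errors are rare. Filtering and a 10× minimum remove most sequencing errors, although a mistake made early in amplification can survive into the consensus.

Such mistakes would look like private mutations and push the recombination-to-mutation ratio down, so their number is worth estimating. At roughly one error per 100,000 bases, each 25 kb sequence would carry less than one, and even a tenfold worse rate would give only two or three. The closest cells truly differ at about 125 positions and the most distant at about 1,250. Errors would therefore add at most a few percent to the smallest distances, well within the uncertainty of the fit.

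I expect ClonalFrame to return an r/m of about 0.1, with a credible interval reflecting the modest number of recombination events in one region. That would correctly identify mutation as the dominant source of substitutions in this part of the LD12 genome.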